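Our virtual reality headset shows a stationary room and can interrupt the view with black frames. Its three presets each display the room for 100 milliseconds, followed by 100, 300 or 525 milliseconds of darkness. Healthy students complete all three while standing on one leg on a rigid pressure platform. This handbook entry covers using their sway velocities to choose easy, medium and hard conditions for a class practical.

1. Describe each preset with two numbers, because longer blackouts also slow the flicker. Using seconds, occlusion is dark / (visible + dark), and frequency is 1 / (visible + dark). The presets give 50% at 5 Hz, 75% at 2.5 Hz and 84% at 1.6 Hz.

2. Treat the presets as unordered categories. Healthy sway in this stance tends to plateau by about 50% occlusion, so all three may be similarly difficult.

3. Pilot them against an uninterrupted view and closed eyes, keeping the headset on. The expected plateau comes from goggles and needs checking on this display.

4. Rotate the order across students, so that practice favors no preset.

5. Compare presets using 100 × (preset velocity − baseline velocity) / baseline velocity, with the uninterrupted view as baseline. Review raw values and retries too, since repeated attempts can distort the ranking.

6. Assign difficulty labels only if sway supports them. If it levels off, keep one preset and use progressively softer foam, which grades the challenge more reliably.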